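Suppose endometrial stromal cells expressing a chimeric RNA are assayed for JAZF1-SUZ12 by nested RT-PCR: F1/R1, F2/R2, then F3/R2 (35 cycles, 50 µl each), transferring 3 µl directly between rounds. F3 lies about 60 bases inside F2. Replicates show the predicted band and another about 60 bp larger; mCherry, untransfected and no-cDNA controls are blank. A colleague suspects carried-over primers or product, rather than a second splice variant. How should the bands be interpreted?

Nested PCR relies on each round's inner primers taking over from the previous pair, but an unpurified transfer brings along both the old product and any unused primers. Here the last round is only semi-nested, because R2 is used again. Any surviving F2 therefore has a fresh supply of its partner and can keep making the F2/R2 product, which is about 60 bp longer than the F3/R2 product.

The amounts are large enough to matter. Transferring 3 µl into 50 µl is only about a 17-fold dilution. If F2 started at a typical 0.2 to 0.5 µM, up to roughly 10 to 30 nM remains, enough to make visible DNA. A strong second round could also contribute tens of nanograms of finished product, which may be visible without further amplification.

The colleague is therefore very probably right. The extra band has just the size expected from carryover, whereas a splice variant would have to add about 60 bases by coincidence. Replicates would all reproduce the artifact. The blank controls argue against stray contamination, but they have no fusion product to carry forward, so they cannot distinguish the two explanations.

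To confirm this, run the second-round product beside the final reaction, where it should line up with the upper band. Then repeat round three using second-round product that has been cleaned of primers and diluted about 1,000-fold. A carryover band should disappear, while a true variant amplified by F3/R2 should persist. Sequencing both bands from R2 would settle it: carryover gives the same fusion junction with extra sequence extending out to F2, whereas a variant has extra sequence between F3 and R2.

The bands should be read as one JAZF1-SUZ12 transcript amplified from two forward primers, and they provide no good evidence for a second splice variant.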